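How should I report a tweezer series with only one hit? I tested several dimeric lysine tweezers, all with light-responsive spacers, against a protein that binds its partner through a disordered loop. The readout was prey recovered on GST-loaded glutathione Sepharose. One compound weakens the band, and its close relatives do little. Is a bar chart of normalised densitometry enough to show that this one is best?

Patterns like yours can arise when tweezers cling to Sepharose, losing their effective concentration or anchoring prey there. Only the nonsticky compound then appears to work. Look for retained colour or prey on beads without bait.

Before naming a winner, measure anisotropy without any resin. Give a fluorescent loop peptide (50 nM) a fixed head start with each compound (20 µM), because tweezers may not break up a tight complex. Then add increasing partner, keeping peptide and compound constant. Fit each curve and plot apparent KD relative to solvent. Bigger reproducible increases indicate stronger blocking.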